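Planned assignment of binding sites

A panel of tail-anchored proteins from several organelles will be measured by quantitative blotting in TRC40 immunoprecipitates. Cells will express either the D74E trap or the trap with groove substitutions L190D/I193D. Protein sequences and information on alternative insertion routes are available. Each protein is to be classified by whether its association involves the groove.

Persistent binding will remain unclassified until D74E/L190K/I193K has been tested, because aspartates can change the groove's preferences without disabling it. We will predict persistence from a central transmembrane histidine. Alternative routes will not count, since ordinary clients with backups still lose binding. Client-to-bait ratios will be compared with D74E. Loss with aspartates will support ordinary groove binding, loss with lysines alone will suggest charge-sensitive groove binding, and retention with both will suggest another mode. Evidence for the histidine predictor is limited, so we will check it by substituting that residue.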